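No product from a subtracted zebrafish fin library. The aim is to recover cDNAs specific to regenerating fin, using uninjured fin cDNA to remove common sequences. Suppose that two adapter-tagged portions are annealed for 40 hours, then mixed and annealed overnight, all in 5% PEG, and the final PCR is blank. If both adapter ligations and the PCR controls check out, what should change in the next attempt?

Suspect the long first step combined with unchanged PEG. With embryonic stem cell cDNA, exceeding about 18 hours at constant 5% PEG abolishes the library, while 15% in the second hybridization allows amplification. The limit may differ for fin, so test the increase. Repeat the first step, pool and split equally. Add a quarter volume of 55% PEG to one half and the same volume of 5% to the other. Without denaturing again, anneal both for 24 hours and amplify identically. Compare yield and enrichment of a known regeneration-specific transcript, then adopt the better condition.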